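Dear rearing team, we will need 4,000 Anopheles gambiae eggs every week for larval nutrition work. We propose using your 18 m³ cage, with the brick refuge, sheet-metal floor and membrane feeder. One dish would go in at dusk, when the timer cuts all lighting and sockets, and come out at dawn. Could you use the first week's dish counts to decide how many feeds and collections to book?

We can, but that schedule would rest on what free-moving animals deposit in well under one percent of their floor space. When the rest of that space resembles the intended destination, a poor harvest may simply mean that the output went elsewhere.

On dark nights these mosquitoes often lay on the metal, probably because it looks wet and the dish is inconspicuous. The first week could thus make a productive colony seem weak, and you would book extra feeds to replace eggs that we were mopping up.

We suggest keeping a dim lamp trained on the dish throughout every collection night, starting with that first week. Two to three days after feeding, we will put a 16 cm dish of soaked sponge and filter paper beside the refuge before dusk. Since the timer cuts the sockets, the lamp will need an independent supply. We will use the faintest light that picks out the dish and check the floor each morning. Pencil in two collections a week, and confirm them once we have counts from the lit dish.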